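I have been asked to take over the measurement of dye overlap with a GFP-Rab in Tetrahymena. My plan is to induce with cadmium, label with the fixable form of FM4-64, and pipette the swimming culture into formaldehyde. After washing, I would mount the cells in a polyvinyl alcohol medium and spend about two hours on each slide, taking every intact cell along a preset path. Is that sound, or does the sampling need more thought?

Two hours in polymer under a coverslip makes me pause. Live Tetrahymena immobilized that way can develop what look like multivesicular phagosomes, which collect FM4-64 and could be counted as endosomes. The evidence is qualitative, but affected cells become more common as the slide sits. With living cells, I would be watching the dye channel, working early and noting the age of each mount.

Mine, though, go from swimming straight into formaldehyde. They are dead before they meet either polymer or coverslip. Whether those structures come from stress or from feeding is unsettled, but a fixed cell cannot build a new compartment by any route. The last cell I image stopped trafficking at the same moment as the first.

That leaves no reason to screen cells by their dye pattern. Ordinary food vacuoles and posterior clumps of endosomes belong to the population I am describing, and dropping cells for having them would skew it.

The plan is sound. I will follow the preset path with constant acquisition settings and measure every intact cell.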